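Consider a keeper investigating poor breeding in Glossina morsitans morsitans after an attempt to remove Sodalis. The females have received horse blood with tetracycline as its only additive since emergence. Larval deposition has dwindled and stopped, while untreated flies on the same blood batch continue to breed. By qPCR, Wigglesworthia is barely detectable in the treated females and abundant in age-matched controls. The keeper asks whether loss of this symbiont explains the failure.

The drug here is tetracycline, and Wigglesworthia has nearly vanished. Symbiont readings mislead when tsetse receive streptozotocin at 2.5–20 µg/ml, which shrinks the ovaries and stops deposition after one cycle despite normal Wigglesworthia. That is why streptozotocin is fed continuously at just 0.5 µg/ml. These females never received it, and their assay reveals a well-established cause of infertility, since tsetse depend on Wigglesworthia for vitamins needed to reproduce. The ordinary interpretation therefore stands. The keeper should attribute the failure to symbiont depletion and replace the breeders from untreated stock.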